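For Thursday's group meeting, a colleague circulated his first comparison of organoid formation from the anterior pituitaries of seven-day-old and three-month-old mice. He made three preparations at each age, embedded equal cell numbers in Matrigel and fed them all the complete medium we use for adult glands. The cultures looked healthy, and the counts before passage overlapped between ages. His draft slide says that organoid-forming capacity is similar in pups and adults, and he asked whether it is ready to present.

Repeat the comparison with both ages in a reduced medium as well as the complete one before drawing that conclusion. Identical feeding seems fair, but the adult formulation suppresses neonatal organoid formation and pushes the result toward no difference. Simplifying it can reveal a neonatal advantage of a few tens of times, with little change in adults. More replicates in complete medium would leave the bias in place.

1. Start with the supplemented serum-free DMEM/F12 base. Add RSPO1, EGF, the p38 inhibitor SB202190 and cholera toxin at the existing doses. Neonatal outgrowth depends on each.
2. Exclude FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. IL-6 helps prolonged passaging but is unnecessary here.
3. Make at least three independent preparations per age and share each between the two media. Seed 10,000 cells per dome, keep one feeding schedule, and count on the same day before passage.
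4. Compare ages within each medium, naming reduced medium as primary. Test the age-by-medium interaction in a two-way analysis that recognizes the shared preparations.
5. Check that neonatal counts increase and adult counts are preserved. A drop in adults would enlarge the ratio misleadingly.
6. Stain each starting suspension for SOX2. Give both organoids ÷ cells seeded and organoids ÷ (cells seeded × SOX2-positive fraction). Expect a smaller gap per stem cell, roughly an order of magnitude, because stem cells are more frequent in pups.
7. Stain the organoids to establish that they express SOX2 and lack pituitary hormones.

Should step 5 fail, remove one factor at a time and express yields relative to complete medium, noting rises as well as falls. Retain the factors whose removal hurts, and try that combination in both ages, since single omissions can miss redundancy.

The recipe rests on little replication and one neonatal age. The revised slide should give approximate, medium-specific differences and avoid blaming any single ingredient.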